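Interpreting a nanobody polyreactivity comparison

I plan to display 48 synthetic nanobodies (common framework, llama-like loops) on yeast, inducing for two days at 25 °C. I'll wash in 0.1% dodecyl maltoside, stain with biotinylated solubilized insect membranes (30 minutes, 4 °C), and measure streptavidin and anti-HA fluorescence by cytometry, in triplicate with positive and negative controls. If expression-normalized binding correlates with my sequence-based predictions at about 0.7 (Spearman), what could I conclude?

The 0.1% dodecyl maltoside is roughly ten times its critical micelle concentration, which might seem hard on cells. However, it is a mild nonionic detergent, the nanobodies are anchored to the yeast wall, and brief cold exposure should leave them folded and attached. It also helps keep the membrane probe soluble.

You could conclude that your predictions rank polyreactivity well among nanobodies with this framework, independently of display level, assuming these clones were not used to build the predictor. With 48 clones, a correlation of 0.7 is far beyond chance, with a rough 95% interval of 0.5 to 0.8. That is good enough to prioritize low-polyreactivity candidates, although some individual clones will be misranked.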